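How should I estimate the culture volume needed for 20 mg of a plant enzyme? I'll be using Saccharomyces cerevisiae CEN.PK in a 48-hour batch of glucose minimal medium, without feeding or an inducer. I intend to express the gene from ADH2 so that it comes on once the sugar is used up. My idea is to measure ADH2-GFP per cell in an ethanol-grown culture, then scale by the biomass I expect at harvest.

**Best answer:** That would badly overestimate expression. In CEN.PK in minimal medium, ADH2 is roughly 30-fold weaker after glucose runs out than on fresh ethanol.

Choose your promoter first from a time course in your production medium, tracking glucose and ethanol. Unless staying off on glucose matters more than strength, try SSA1 and HXT7 ahead of ADH2. Start with SSA1 for 48 hours, or test both for 24. GFP rankings may not predict titre, so measure your actual enzyme in a pilot batch and divide 20 mg by the recovered milligrams per litre.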